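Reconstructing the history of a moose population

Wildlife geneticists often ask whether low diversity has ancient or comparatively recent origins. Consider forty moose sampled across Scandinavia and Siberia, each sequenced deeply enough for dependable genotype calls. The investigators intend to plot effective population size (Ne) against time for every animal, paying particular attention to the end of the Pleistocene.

The recent end of a PSMC curve is sensitive to how time is partitioned. A merged first interval can yield a spurious peak, yet subdividing it can introduce one in another member of the same species. A uniform setting may therefore just change which moose are affected.

1. Analyze each genome with the merged pattern, `-p "4+25*2+4+6"`, and with both `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, leaving other options fixed. The merged run is the control for peaks caused by subdivision.
2. Superimpose the results, and score suspect intervals as Ne divided by the larger adjacent Ne.
3. Retain, for each individual, the pattern with the mildest isolated peaks. Default to merged when none has any, and ignore multi-interval rises when choosing.
4. Confirm agreement in deeper time, bootstrap the retained fit, and publish the choices with their alternatives.

A narrow peak present in every fit remains unresolved, and regional differences require confirmation under a common pattern. This selection rule has not been validated against a known history, so corroborate the younger portion with SMC++. Approximately the last thousand generations stay unreliable under any pattern.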